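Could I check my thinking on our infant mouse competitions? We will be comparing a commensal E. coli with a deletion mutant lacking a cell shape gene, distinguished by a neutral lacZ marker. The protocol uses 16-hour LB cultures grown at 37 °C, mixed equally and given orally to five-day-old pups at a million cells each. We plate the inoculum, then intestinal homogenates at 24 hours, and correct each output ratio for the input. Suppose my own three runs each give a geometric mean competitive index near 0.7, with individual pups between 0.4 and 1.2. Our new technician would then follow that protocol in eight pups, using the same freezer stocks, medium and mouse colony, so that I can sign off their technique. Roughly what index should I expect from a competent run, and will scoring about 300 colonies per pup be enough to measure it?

Three runs that each land near 0.7 are a good basis for prediction, provided your technician is really repeating the same experiment. A cell shape mutant can be sensitive to growth phase and medium, but you have fixed both with 16-hour LB cultures, and the stocks, pup age and mouse colony are unchanged. Altered shape can also distort the relation between optical density and viable count, but plating the inoculum corrects for an unequal mixture. Since both strains travel in the same dose and homogenate, modest differences in delivery or recovery largely cancel.

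For the counting, an index of 0.7 from an equal input means about 124 mutant and 176 parental colonies out of 300. The sampling error on that ratio is roughly 12%. Your range of 0.4 to 1.2 suggests variation between pups of around 30%, which already includes your own counting error and any bottleneck during colonisation. Because independent errors add as squares, doubling the colonies would only bring that 30% down to about 29%. You would gain almost nothing for the work.

Averaging eight pups reduces the uncertainty in the geometric mean to about 11%. The inoculum count adds an error shared by every pup, so it does not average away. If that count also rests on about 300 colonies, the combined uncertainty is around 16%, and most competent runs should fall between about 0.5 and 1.0. Those limits are approximate, since I have inferred the spread from a range, although the agreement among your runs argues against large additional variation from day to day. A pup or two above 1 would be unremarkable, and a sound run need not differ significantly from 1.

You should expect a geometric mean near 0.7, with individual pups scattered much as yours were, and I am fairly confident of that. Scoring 300 colonies per pup is enough, so have your technician go ahead with the protocol as it stands.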